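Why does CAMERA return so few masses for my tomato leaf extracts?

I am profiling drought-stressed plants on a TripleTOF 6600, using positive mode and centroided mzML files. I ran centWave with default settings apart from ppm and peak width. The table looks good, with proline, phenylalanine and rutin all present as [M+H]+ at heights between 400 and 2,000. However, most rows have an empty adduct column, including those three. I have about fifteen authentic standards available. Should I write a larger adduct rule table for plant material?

Your protonated ions are only 400 to 2,000 high. An adduct at a few percent of that height sits below 100, and centWave's default `prefilter = c(3, 100)` rejects traces without three scans reaching 100. CAMERA needs two related ions in one group, and extra rules cannot match an ion that was never picked. Lowering `snthresh` will not restore it either, because the prefilter acts earlier.

1. Build a checklist from your standards, covering strong and weak signals across the gradient. Include early eluters such as proline. Record their co-eluting adducts and fragments from the raw spectra.
2. Switch the prefilter off, which is the change most likely to help. Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adjusting the width to your peaks. Allow for slower processing and perhaps two or three times as many features.
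3. Vary the prefilter and `snthresh`, and keep the strictest values that preserve your checklist.
4. Group with `groupFWHM`, then annotate with and without `groupCorr`. Real adducts can differ in peak shape, so relax the cutoff if known pairs split.
5. Count correct neutral masses. Trace each failure to an undetected companion, a separate group or a missing rule. Only the last calls for a larger table.
6. Overlay extracted ion chromatograms to catch neighbors posing as relatives, and inspect odd mass errors. An apparent [M+K]+ about 9 mDa too light may be [M+Ca-H]+.
7. Retain leftovers as tentative [M+H]+. Both findMAIN and mzAdan accept lone ions, though they give you more candidates to verify.

This advice rests on limited TripleTOF evidence about recovering known compounds, and says nothing about false discoveries or quantitative precision. Compare your own leaf results with the prefilter on and off.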